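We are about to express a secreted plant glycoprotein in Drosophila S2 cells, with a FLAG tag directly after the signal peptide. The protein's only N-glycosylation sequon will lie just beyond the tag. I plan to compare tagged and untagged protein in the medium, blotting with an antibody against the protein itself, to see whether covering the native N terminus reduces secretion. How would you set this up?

Establish first whether both proteins carry the glycan. FLAG is rich in acidic residues, and you are placing it between the cleavage site and the sequon. With human Cab45 made in vitro, three glutamates in that interval prevent glycosylation even though cleavage occurs. Charge has not been shown to be the cause, other acidic mutants keep their glycans, and different groups get different results. Your construct could go either way.

A plain blot will not settle it, because the tag's added mass could mask a missing glycan.

1. Denature both proteins and incubate each with and without PNGase F. Include cell lysates, since poorly secreted forms may stay inside.
2. Run everything on one long gel and confirm that untagged protein drops. Some insect glycans resist this enzyme, so that control matters.
3. Compare each protein with its own digest. Equal drops show that the tagged version keeps its glycan.

If the drops match, compare secretion as planned. If they do not, change the sequon asparagine to glutamine in both constructs and measure secretion from those.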